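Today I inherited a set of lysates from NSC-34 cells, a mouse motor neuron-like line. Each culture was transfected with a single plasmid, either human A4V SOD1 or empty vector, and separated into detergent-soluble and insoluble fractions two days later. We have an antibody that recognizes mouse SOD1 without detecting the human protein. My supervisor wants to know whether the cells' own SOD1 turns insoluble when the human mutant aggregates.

The first thing anyone would try is to probe the pellets for mouse SOD1 and see whether A4V increases it. Having thought it over, I will do exactly that.

This approach breaks down when the protein being followed is insoluble in its own right. Overexpressed, untagged F50E/G51E monomers, mouse as well as human, behave that way in HEK293FT cells, reaching roughly A4V levels by 48 hours. The human one is especially deceptive because its fluorescent fusions look soluble.

But only one plasmid went into each of these cultures. The protein I am following comes from the cells' own gene, at its usual abundance, with an intact dimer interface and no tag. There is no engineered, overproduced partner to generate that background.

So I will run both fractions, keep exposures in the linear range, adjust for loading and take the ratio of insoluble to soluble mouse SOD1. A consistent increase over empty vector will mean that A4V expression makes some native protein insoluble, which is what my supervisor asked.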